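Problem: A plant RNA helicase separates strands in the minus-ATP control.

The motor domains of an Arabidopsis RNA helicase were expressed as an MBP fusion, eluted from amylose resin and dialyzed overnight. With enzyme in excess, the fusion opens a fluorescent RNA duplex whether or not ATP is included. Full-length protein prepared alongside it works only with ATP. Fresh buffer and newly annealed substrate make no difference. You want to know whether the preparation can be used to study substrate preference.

Check first for nucleotide that came through purification on the protein. A truncated motor can apparently hold enough to drive unwinding even after overnight dialysis. The full-length control cannot exclude this, because retention can differ between constructs, and replacing reagents leaves the bound material in place.

1. Read A260 and A280 for both proteins, blanking each with its dialysis buffer. Clean protein has an A260/A280 near 0.6. A value approaching 1 suggests nucleotide or nucleic acid.

2. Estimate nucleotides per subunit as n = ε(R − 0.6)/(15,400 − 2,300R), where R is the ratio and ε is the molar extinction coefficient at 280 nm of the whole fusion, including MBP. This assigns all excess absorbance to adenine nucleotide. With excess enzyme, one per subunit can far outnumber the duplexes.

3. Dialyze against fresh buffer until the ratio settles near 0.6, and confirm by SDS-PAGE that the fusion is present and intact. If the ratio stays high, test for nucleic acid.

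4. Run the deciding comparison: original and redialyzed fusion at equal concentrations, each with and without ATP. Carryover is supported if dialysis abolishes the minus-ATP activity and ATP brings unwinding back. Failure under both conditions suggests damage. Do this even if the original reaction is fast or ATP slows it, since neither excludes carryover.

5. Purify a Walker A lysine-to-alanine version of the fusion identically. Its inactivity argues against a contaminating enzyme. Verify strand separation on a gel.

Move on to nucleases or passive melting by single-strand binding if activity survives depletion or mutation. If ATP dependence returns, use the redialyzed stock and describe the finding as consistent with co-purified nucleotide. Meanwhile, record only "unwound RNA without added ATP."

The evidence for such retention is indirect and may not extend to your enzyme. Identifying the bound material, or showing that it is gone, takes chromatography or mass spectrometry of a denatured extract.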